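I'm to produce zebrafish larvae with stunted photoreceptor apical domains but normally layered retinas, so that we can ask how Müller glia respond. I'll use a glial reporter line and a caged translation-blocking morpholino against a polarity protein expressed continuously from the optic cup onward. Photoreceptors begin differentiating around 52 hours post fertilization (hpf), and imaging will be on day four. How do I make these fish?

I need something gone by a deadline, and my tool can only stop it being replenished. In that position, one has to count backward by however long the remainder stays useful. This retina will have been accumulating protein since the optic cup, probably enough to see photoreceptors through a last-minute block. I'd then record quiet glia as unresponsive when they had no defect to respond to.

For these polarity proteins, ten hours' notice is known to do little, and nearly a day is needed. I'll therefore aim the irradiation at 30 hpf, with trial groups at 24, 36 and 42 because the boundary is poorly defined. I'll keep the latest that gives stunted apical domains and intact layers. Uncaging at 30 hpf can also cost half the rods or more, which might itself affect glia, so I'll count rods in every group.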